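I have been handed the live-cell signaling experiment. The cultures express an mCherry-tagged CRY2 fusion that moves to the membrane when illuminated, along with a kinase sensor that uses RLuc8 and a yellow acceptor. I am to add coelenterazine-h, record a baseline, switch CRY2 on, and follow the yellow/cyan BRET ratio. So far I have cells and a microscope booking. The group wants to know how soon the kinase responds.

My first instinct is to use CRY2's absorption peak, around 450 nm. But the reporter gets that light too. A few seconds near 440 nm, only 1 to 2 mJ/cm², can dim RLuc8 with coelenterazine-h for up to about two minutes. The substrate absorbs near 435 nm, which may be why, though that is unproven.

Won't the ratio cancel it? Only if both channels lose equally. With fractional losses c in cyan and y in yellow, the ratio is multiplied by (1 − y)/(1 − c). If I lost a tenth of the cyan alone, I would see an 11% "response" exactly when I expected one.

So the wavelength is my main decision, and I will work in this order.

1. I will find and focus cells by mCherry, so that CRY2 stays off.
2. I will give one 100 ms pulse at 490 nm, through a filter narrow enough to block 440 nm. That should still activate CRY2 while sparing the reporter.
3. I will start near 55 µW/cm². Dose is irradiance times duration, so that is 5.5 µJ/cm². I will settle on the lowest dose that reliably sends mCherry to the membrane, which confirms activation without BRET.
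4. I will give the same pulse to cells with sensor and substrate but no CRY2. Their ratio should stay flat. Unlit cells could never expose this problem.
5. I will plot each channel. A sudden cyan dip with recovery is suspicious, but real energy transfer also lowers cyan, so the control decides.

If I am forced to use 440 nm, I will minimize the dose, time recovery in the control, and drop the affected frames. Brief, weak pulses there may be harmless. The evidence is limited to HeLa cells, and 490 nm is no proven optimum, so I need that control on our own microscope.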